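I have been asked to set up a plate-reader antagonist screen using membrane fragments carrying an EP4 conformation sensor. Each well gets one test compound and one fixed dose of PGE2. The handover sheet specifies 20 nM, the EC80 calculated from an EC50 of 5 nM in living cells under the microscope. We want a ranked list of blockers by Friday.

Everything hangs on that single dose, and I doubt it is still an EC80. Fragmenting cells often lowers prostanoid receptor affinity itself, so neither an unamplified readout nor the same buffer protects me. I should budget for an EC50 10 to 30 times higher, or 50 to 150 nM. At 20 nM, I would then get only about 10 to 30% of maximum, leaving little signal to inhibit.

My first plate will therefore hold eight half-log PGE2 concentrations from 1.5 nM to 5 µM, on both fragments and living cells. Laboratories have had mixed results on this loss, so that plate must decide whether it applies here. Once both curves level off, I will fit them and set the screening dose at four times the fragment EC50, which is the EC80 for a Hill slope of one.

Antagonists may also bind roughly tenfold more weakly, so I will raise their test concentration where solubility allows. I will label every potency as a membrane value and retest the best hits in cells.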